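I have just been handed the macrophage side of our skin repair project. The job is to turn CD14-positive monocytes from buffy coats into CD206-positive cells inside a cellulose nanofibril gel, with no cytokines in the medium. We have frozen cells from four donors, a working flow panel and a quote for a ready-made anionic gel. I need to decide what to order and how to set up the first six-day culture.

I should check which group carries that charge. Commercial anionic gel is usually carboxylated, and I could get only half the positive fraction that phosphate gives at similar stiffness and substitution. Sulfate would be poorer still. So I will order 0.5% phosphorylated nanofibrils. To keep the gel near that concentration, I will mix one volume of 10× PBS into 19 of gel, then one volume of concentrated cells into 20 of that mixture. The evidence covers few donors and one phosphorylated material, so I will test our batch beside unstimulated and M-CSF/IL-4 controls.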